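When you quantify rare SNP alleles in pooled DNA by dye-based real-time ligase chain reaction (LCR), the fluorescence read hold affects sensitivity. In the EvaGreen/Taq ligase assay for ovine PRNP V136 on an Mx3005P cycler, extending the 75°C hold from 30 to 40 seconds worsens detection and quantification limits about threefold. Wild-type background appears about two cycles earlier while efficiency stays unchanged, so a generous hold can hide rare alleles behind a good standard curve.

One possible explanation is that ligase joins probes transiently bound to wild-type template or each other, even above their predicted melting temperatures (Tms). Alternatively, longer holds may help false products from the ligation step amplify or register. A short hold helps either way.

In this assay, a 30–40 second hold remains adequate for genotyping individuals or measuring allele frequencies well above 1%. For rarer alleles, keep it short even in other dye-based LCR assays, where the effect isn't established, because the precaution costs little.

In the PRNP assay, also do the following.

- Ligate for 6 seconds at 54°C. Taking 12–24 seconds worsens the limits roughly two- to threefold.
- Shorten one probe on each strand to a predicted Tm of 65–67°C instead of 69–70°C. This improves the limits about three- to fourfold.
- Read at 75°C rather than 74°C. This reduces scatter and improves the quantification limit about threefold, although detection barely changes.
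- Reduce scatter by treating 10 µl of plateau PCR product with 2 units of exonuclease I and 15 units of Antarctic Phosphatase at 37°C for 90 minutes, then 68°C for 45 minutes. Dilute it 400-fold for use as template on the Mx3005P.
- Assemble ligation reactions cold to delay no-template signal.
- Keep plain Taq ligase LCR. Under the same cycling conditions, neither Pfu ligase nor gap filling improves detection.

Some background will remain, so calculate your limits from frequency standards and about 25 wild-type samples. Fit the standards' threshold cycles as Ct = a + b × log10(frequency). With wild-type mean Ct m and standard deviation s, the limit is 10^((m − k × s − a)/b), where k is 3 for detection and 10 for quantification. Check accuracy on known genomic mixtures, and remeasure both limits after any timing change.

Above all, use the shortest read hold your instrument reliably allows, starting with 30 seconds on the Mx3005P.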